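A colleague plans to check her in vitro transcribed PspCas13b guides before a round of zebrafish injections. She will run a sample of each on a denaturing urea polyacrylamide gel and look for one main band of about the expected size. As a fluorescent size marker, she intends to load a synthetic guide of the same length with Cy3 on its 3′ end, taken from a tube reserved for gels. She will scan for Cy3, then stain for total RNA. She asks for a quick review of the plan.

Start by asking what the labeled RNA has to do. Here it has to migrate through a gel and fluoresce, and a 3′ Cy3 serves for both.

The position of the dye would matter if this RNA were going into the embryos as a guide. The 3′ end of a PspCas13b guide is its direct repeat, and Cy3 there can wipe out RNA labeling by catalytically dead PspCas13b in zebrafish. For that job, the dye belongs on the 5′ spacer end. Her marker, however, goes only into a gel lane. It never has to work with the protein or find a target, so either end will do, and a replacement labeled at the 5′ end would gain her nothing.

The usual gel precautions are enough. She should heat the marker and samples in formamide loading buffer, run them in neighboring lanes, and allow for a small mobility shift from the dye when comparing bands. The plan is sound, and she should run the gel with the marker she has.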